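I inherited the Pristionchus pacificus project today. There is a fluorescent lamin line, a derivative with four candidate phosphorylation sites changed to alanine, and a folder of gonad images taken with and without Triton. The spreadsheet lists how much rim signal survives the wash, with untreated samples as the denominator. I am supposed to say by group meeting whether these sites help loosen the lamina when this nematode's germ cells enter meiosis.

What worries me is that four substitutions may leave plenty of phosphorylation elsewhere. Lamin could then wash out as usual yet fail to move into the nuclear interior, and the spreadsheet would never show it. I need a main result from the untreated gonads themselves.

First I'll confirm that the tags are identical and look for a resistant control, perhaps animals without CHK-2 activity. Every strain needs both preparations.

Next I'll locate mitotic nuclei and transition-zone crescents in the untreated samples. I want one confocal plane through each equator, with the interior clearly above background. Projections would contaminate the interior with rim signal, so if that is all the folder holds, I must reimage.

For each nucleus, I'll use mean intensities to get Q = (rim − background)/(interior − background). For each gonad, D is mean transition-zone Q divided by mean mitotic Q. I'll compare D between strains, counting each gonad once, and use the spread in a pilot batch to decide how many I need.

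The case for this ratio comes from a handful of C. elegans mutants, with no established cutoff. Unless our unmutated line gives D below 1, I can't apply it here.

Then I'll repeat the extraction on dissected gonads: 0.5% Triton X-100 in PBS for five minutes, 2% formaldehyde for ten, a wash, and imaging within a day. I'll record meiotic rim signal as a percentage of the same gonad's mitotic rim signal. I need to see whether wild type loses it at entry and resists again by mid-pachytene, and whether the control retains it.

If D climbs toward 1 and lamin resists, I'll report strongly impaired loosening. If only D changes, the sites contribute, probably with others. If neither changes, I'll say there is no detectable effect and propose mutating more sites together. I won't claim to have measured stiffness or demonstrated phosphorylation.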